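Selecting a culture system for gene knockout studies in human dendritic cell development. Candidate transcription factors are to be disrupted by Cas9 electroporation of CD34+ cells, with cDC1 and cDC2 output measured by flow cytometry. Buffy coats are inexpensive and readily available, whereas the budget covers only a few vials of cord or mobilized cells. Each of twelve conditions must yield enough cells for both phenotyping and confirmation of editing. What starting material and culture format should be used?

Use the cord or mobilized cells for the knockouts, expand them briefly after editing, and differentiate them on stroma. Cord is my first choice because it expands best. A buffy coat usually gives at most a few hundred thousand CD34+ cells that expand poorly in cytokines alone, so keep those mainly for practising electroporation and testing guides and staining.

1. Thaw 0.5 to 1 million cells and culture for 48 hours in serum-free medium with FLT3L, SCF and TPO at 100 ng/mL each.
2. Electroporate 40,000 to 80,000 cells per condition with Cas9 ribonucleoprotein in 20 µL strips, using two or three chemically modified guides per gene. Include a safe-harbour cutting control such as AAVS1, and IRF8 as a positive control for cDC1 loss.
3. Expand for another three to five days, then take about 20,000 cells for amplicon sequencing and freeze any surplus. Longer expansion costs dendritic cell potential.
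4. Seed about 3,000 cells per 96-well on MS-5 or OP9, with four to six wells per condition. Use alpha-MEM with 10% FCS, 100 ng/mL FLT3L, 20 ng/mL SCF and 10 to 20 ng/mL GM-CSF, changing half weekly.
5. At days 14 to 21, use counting beads to measure CD141+ CLEC9A+ cDC1s and CD1c+ CD14-negative cDC2s within live human CD45+ HLA-DR+ cells.

Pilot the format with unedited cells first. If cDC1s are too scarce to show a reduction, use OP9-DL1 or a mixture with parental OP9, bearing in mind that strong Notch signalling can alter knockout phenotypes. Feeder-free culture is preferable when stromal signals would confound the question, although cDC1 output is usually lower. Mobilized cells are the better buy if their vials contain substantially more cells.

If the vials will not cover enough donors, buffy coat cells may serve. Skip the expansion and plate 1,000 per well on irradiated human bone marrow mesenchymal stromal cells and OP9-DL1 (2,250 and 750 per well), which can support their growth much better than OP9 lines alone. This may not hold in every lab or after electroporation, so first check cDC1 and cDC2 yields with control-edited cells.

Run all twelve conditions within each donor, aiming for three donors. Also genotype sorted subsets at the end, because unedited cells can fill a compartment and hide a real requirement. Depletion of frameshift alleles from that subset reveals this.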